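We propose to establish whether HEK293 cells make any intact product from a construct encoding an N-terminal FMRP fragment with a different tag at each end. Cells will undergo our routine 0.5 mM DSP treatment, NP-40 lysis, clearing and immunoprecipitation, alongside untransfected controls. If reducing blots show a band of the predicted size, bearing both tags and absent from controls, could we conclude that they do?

Review: The blot will see only what survives a separation, which matters whenever the retained portion must speak for the whole. In flies lacking parkin, isolating mitochondria understates a damage mark, probably because the damaged organelles are discarded. A comparable loss is likely here, as this DSP dose sends most of such a fragment into the clearing pellet, probably in crosslinked networks. That would undermine an estimate of abundance or a survey of partners.

Your claim, however, is only that some intact product exists. Discarding protein can weaken a band, but cannot create one of the right size with both tags. The proposed result would support your conclusion however much lay in the pellet. Go ahead with the routine protocol, and if that band appears, report that the cells make intact fragment.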